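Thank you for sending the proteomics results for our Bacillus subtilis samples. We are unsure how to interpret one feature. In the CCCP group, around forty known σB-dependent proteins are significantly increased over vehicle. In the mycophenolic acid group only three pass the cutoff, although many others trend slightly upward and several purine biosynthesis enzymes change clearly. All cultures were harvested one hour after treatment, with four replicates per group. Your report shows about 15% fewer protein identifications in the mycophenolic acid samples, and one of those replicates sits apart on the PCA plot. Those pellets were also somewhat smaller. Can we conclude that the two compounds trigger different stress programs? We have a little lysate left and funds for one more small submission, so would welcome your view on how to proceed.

Not yet. One hour is probably too early to see the σB response to mycophenolic acid (MPA). CCCP collapses the proton gradient and induces σB within minutes, whereas MPA acts indirectly by depleting guanine nucleotides, and its response can take several hours to build. The many slight upward trends fit the start of that rise, and the purine enzyme changes suggest that it reached its target. Slowed translation may also leave little new protein after an hour.

The MPA comparison probably has less statistical power too. Smaller pellets fit growth inhibition, but if less peptide was injected, that could explain the missing identifications. I would check the outlying replicate's peptide yield, total signal and missing values, and exclude it only for a technical fault.

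Before spending anything, I would reanalyze with and without that replicate, using well-quantified proteins without imputation. Test CCCP directly against MPA, since passing a cutoff in only one group does not establish a difference. Then test the σB regulon as a set and plot its fold changes for one compound against the other. A positive correlation with a shallow slope would support a shared response that is weaker or later, while coherent changes unique to either would support additional, distinct effects.

I would save the submission for fresh cultures. Timing depends on dose and culture conditions, so first follow a σB reporter, or ctc and gsiB by RT-qPCR, at 0, 10, 30 and 60 minutes, then hourly to about eight hours, ideally at doses giving similar growth inhibition. Then submit four replicates each of MPA and vehicle harvested once the MPA response has leveled off, adding CCCP at its own early peak if affordable. Collect equal biomass and keep all cultures at low density by dilution into matching medium, because stationary phase itself activates σB.

Rerunning the remaining lysate is the better choice only if the quality checks reveal a loading or digestion problem, in which case include vehicle samples in the same batch. Otherwise, keep it at −80 °C, as it cannot resolve the timing question.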